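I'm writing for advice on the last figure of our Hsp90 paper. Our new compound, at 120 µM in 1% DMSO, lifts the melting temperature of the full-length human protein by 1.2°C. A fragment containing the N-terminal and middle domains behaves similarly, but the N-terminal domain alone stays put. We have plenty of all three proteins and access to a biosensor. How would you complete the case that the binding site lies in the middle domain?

Chaperones expose hydrophobic surfaces that hold many molecules weakly, so even detergent may produce a small shift that disappears along with a domain. Your figure could be showing just that.

Repeat the melts on all three proteins, adding a 120 µM CHAPS condition in 1% DMSO. Record how far each moves from vehicle, upward or downward, since detergents do both and labs disagree. Should CHAPS track your compound, the figure cannot establish a site. Whatever happens, run a biosensor concentration series, and make the middle-domain claim only after seeing saturation with believable stoichiometry.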